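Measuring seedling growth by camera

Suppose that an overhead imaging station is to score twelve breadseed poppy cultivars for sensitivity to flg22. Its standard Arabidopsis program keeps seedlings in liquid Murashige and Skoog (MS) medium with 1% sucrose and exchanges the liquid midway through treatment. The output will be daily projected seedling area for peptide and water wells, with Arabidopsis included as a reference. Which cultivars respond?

Change the culture program before collecting images. In refreshed sucrose medium, most responsive poppy cultivars show no clear growth inhibition. Arabidopsis still responds, which verifies the peptide without showing that the conditions suit poppy. Omit the sucrose and disable the liquid exchange, since it is not established which change matters.

Raise seedlings for 2–5 days on solid MS with vitamins and 1% sucrose, at 23–25 °C under 16-hour days. Transfer them to 24-well plates containing 500 µL per well of sucrose-free MS with vitamins, plus 5 µM flg22 or water. Leave the liquid in place for 5–7 days.

Responsive cultivars finish about a quarter lighter than their own water controls. That figure describes weight, and projected area may not track it. Therefore, weigh at least eight seedlings per treatment after the final image, and repeat independently. Before calling any cultivar insensitive, also require a negative luminol test for reactive oxygen on adult leaf discs, using active peptide.

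Run the station without sucrose or exchanges, and score by weight until area is shown to agree.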